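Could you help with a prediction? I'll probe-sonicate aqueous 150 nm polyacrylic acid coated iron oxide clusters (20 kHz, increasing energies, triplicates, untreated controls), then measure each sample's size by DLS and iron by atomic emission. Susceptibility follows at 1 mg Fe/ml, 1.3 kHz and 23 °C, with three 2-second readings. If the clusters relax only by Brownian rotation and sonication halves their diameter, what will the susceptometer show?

Let's start with how fast a cluster can turn. The Brownian time is three times viscosity times hydrodynamic volume, divided by kT. For 150 nm in water at 23 °C we get about 1.2 ms, putting the loss peak near 130 Hz. Halving the diameter cuts that time eightfold and moves the peak to about 1.1 kHz, close to our measuring frequency.

At 1.3 kHz, angular frequency times relaxation time therefore falls from about 10 to 1.2. In the Debye model, the in-phase response rises from 0.01 to 0.40 of the static susceptibility, and the out-of-phase response from 0.10 to 0.49.

Now we follow the iron. Could it settle out of the sensing volume? These clusters sink at roughly tens of nanometres per second, which is negligible over our readings. Could we lose some on the probe or tube, or concentrate it by evaporation? We measure iron afterwards and adjust to 1 mg/ml, so that is corrected. Dissolved iron would still count in emission, but little should form in near-neutral water, and errors of a few percent cannot rival a severalfold change.

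Next we follow the magnetic moment into the fragments. Static susceptibility scales with particle number times moment squared. If the crystal moments within a cluster are randomly oriented, eight fragments each carry an eighth of the squared moment, and it is unchanged. If they were fully aligned, it would fall eightfold. Even that extreme leaves the in-phase signal about five times higher, although the out-of-phase signal would drop by about 40%.

So we expect the susceptibility reading to rise with sonication energy as DLS size falls. With static susceptibility unchanged, halving the diameter gives roughly 40 times the in-phase signal, five times the out-of-phase signal and six times the magnitude, with phase lag falling from about 84° to 51°. A broad size distribution will soften those ratios.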